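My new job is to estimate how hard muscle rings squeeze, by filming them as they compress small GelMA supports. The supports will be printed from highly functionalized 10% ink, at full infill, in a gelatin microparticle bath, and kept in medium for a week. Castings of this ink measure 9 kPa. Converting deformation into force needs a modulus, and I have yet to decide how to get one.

The only figure at hand belongs to material made another way. Such figures smuggle in the composition of their source, and overpredict wherever the source had more of what counts. Gene delivery doses set on ordinary cells do this, promising far too much in cells that lack the vehicle's best receptor.

What my casting probably has more of is unbroken gel, since prints seem to trap particles that later melt out. With its modulus, I'd mistake easily squashed supports for powerful muscle.

A small porosity correction won't rescue me, because GelMA printed in this bath can be upwards of 16 times softer than cast, even at 100% infill. For design, I'll divide by 15–20 and pencil in roughly 0.5 kPa. For the forces, I'll measure companion printed slabs from three batches by rheometry at 37 °C, after bath removal and again during culture, and use those values in the conversion.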